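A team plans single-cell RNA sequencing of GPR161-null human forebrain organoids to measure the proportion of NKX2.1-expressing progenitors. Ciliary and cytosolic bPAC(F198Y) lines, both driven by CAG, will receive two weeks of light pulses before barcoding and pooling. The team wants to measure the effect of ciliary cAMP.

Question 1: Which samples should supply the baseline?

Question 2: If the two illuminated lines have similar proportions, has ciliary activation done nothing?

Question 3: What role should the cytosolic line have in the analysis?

Answer 1: Barcode dark cultures of each line, and compare every illuminated sample with its own dark baseline.

Answer 2: That does not follow. Prolonged activation of strongly expressed bPAC depletes ventral progenitors in these organoids from either location, so similar proportions can conceal two real responses.

Answer 3: It is a dorsalising treatment unless compartment specificity has been demonstrated at that dose and duration. Include the identically lit parent without bPAC, since a lower ventral proportion in the cytosolic line shows that it is active. Code both illuminated bPAC lines as treated.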